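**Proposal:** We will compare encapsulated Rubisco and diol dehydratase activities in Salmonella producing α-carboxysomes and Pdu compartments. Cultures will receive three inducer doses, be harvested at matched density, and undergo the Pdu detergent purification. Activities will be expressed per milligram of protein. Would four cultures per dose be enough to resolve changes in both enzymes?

**Review:** Both measurements depend on what survives a single isolation. If handling sheds one class of object, every replicate repeats the omission. Zinc-induced bundles of the protein vimentin, for instance, are scarce on electron microscope grids, probably because they attach poorly or wash off.

Here the overlooked objects would be carboxysomes. Expect undetectable Rubisco activity, falsely suggesting that no dose supports packaging. For unknown reasons, each compartment's purification yields only its own detectable activity, despite similar diameters and shared shell proteins.

Please budget for two preparations per culture, making 24. Split each culture before lysis, run the carboxysome and Pdu protocols unchanged, and measure both enzymes in both products. Pilot this at one dose, and use the variation between cultures to decide whether four is enough.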